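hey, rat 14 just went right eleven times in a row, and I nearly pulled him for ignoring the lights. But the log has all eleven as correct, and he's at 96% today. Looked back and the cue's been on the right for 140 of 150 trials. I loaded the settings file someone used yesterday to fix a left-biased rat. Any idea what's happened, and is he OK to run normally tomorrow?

That file almost certainly still has yesterday's bias correction, putting the cue on the right over 90% of the time. He should be fine to run tomorrow, as one lopsided session rarely does lasting harm.

1. Reload his usual settings, confirm 50:50 cues, and check whether any other rats ran on that file.
2. Look at the ten left-cue trials. Always going right would score 93%, so the 96% says little, but eight or more correct on those suggests he's still following the lights.
3. Flag today's session and leave it out of the analysis and criterion counts.
4. Watch left-cue accuracy tomorrow. If he's still leaning right after a couple of sessions, repeat trials after errors until he evens out.

Save the correction file under an obvious name so it doesn't catch anyone else.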